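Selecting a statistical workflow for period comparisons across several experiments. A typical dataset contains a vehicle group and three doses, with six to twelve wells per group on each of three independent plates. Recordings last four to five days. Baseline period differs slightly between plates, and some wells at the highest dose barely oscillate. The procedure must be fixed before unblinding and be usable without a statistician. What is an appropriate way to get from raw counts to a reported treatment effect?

Estimate period for each well, average within each group on each plate, and compare doses with plate as a blocking factor.

Discard the first 24 hours and use the same window throughout, preferably recording for five days. In BioDare2, apply baseline detrending and fit by FFT-NLLS with limits of 18 to 34 hours. As sensitivity checks, specify a damped cosine fit and mean intervals between peaks, troughs, rising mean-crossings and falling mean-crossings, using exported detrended traces smoothed over three hours. With a few shallow cycles, changes in shape can make estimators disagree even on an effect's direction.

Fix a rhythmicity cutoff using old data, with relative amplitude error below 0.5 as a reasonable start. Failing wells get no period but still count in the amplitude summary and the fraction rhythmic. Report a period for a dose only if at least half its wells pass on every plate, since the survivors may be unrepresentative.

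For each estimator separately, analyze the twelve means by two-way ANOVA with dose and plate, without interaction, followed by Dunnett's comparisons against vehicle. In Prism, this is repeated measures one-way ANOVA matched by plate, assuming sphericity. It removes baseline differences and avoids treating wells as independent experiments. A mixed model is preferable if groups are lost for technical reasons, but otherwise adds little.

Report each change in hours with its adjusted 95% confidence interval, the three individual plate differences and the numbers excluded. Call an effect tentative if only one estimator shows it, and unresolved if significant effects oppose each other. Rehearse everything on an old dataset before locking the plan. If the intervals are too wide, extra plates will usually help more than extra wells.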